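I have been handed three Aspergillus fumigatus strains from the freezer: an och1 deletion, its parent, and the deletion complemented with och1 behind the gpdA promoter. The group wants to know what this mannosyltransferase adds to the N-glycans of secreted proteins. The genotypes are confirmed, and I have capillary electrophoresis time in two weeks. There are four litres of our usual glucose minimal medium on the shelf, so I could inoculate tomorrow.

A deletion can only remove a glycan that the parent is making. In minimal medium, wild-type A. fumigatus makes no detectable Och1-dependent glycans, whereas in Sabouraud broth it does, probably because expression depends on the medium. Using only the bottles on the shelf could give me clean, matching traces and the wrong answer.

So I will grow all three strains in both media for three days at 37 °C. A litre of Sabouraud needs 40 g glucose, 5 g pancreatic casein digest and 5 g peptone, at pH 5.6. I will add no yeast extract, which would bring foreign mannoproteins.

The broth may still contribute glycans, so I will use one batch throughout and process an uninoculated flask. Anything from the medium should turn up in that blank and in the mutant too.

I will release and label glycans from total secreted protein, since an unchanged gel band for one enzyme would settle nothing. Against Man5GlcNAc2 to Man9GlcNAc2 standards, I expect the main peaks to be those cores, mostly carrying one galactofuranose. I need to look for extra peaks and keep reading well past Man9. A peak counts if the parent has it, the mutant and blank lack it, and complementation brings it back.

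What if parent and mutant match? Extra peaks in the gpdA strain would mean that the enzyme works and my conditions probably fail to induce it, so I would try more media. That strain may exaggerate natural levels. If all three match, I will check expression and consider redundant enzymes before dismissing the gene.

The evidence for the medium effect covers one strain background and two media, the inducer is unknown, and the incubation is not optimised. My parallel flasks will show whether it holds for our parent. Before calling anything an outer chain, I will need mass spectrometry and mannosidase digestion.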